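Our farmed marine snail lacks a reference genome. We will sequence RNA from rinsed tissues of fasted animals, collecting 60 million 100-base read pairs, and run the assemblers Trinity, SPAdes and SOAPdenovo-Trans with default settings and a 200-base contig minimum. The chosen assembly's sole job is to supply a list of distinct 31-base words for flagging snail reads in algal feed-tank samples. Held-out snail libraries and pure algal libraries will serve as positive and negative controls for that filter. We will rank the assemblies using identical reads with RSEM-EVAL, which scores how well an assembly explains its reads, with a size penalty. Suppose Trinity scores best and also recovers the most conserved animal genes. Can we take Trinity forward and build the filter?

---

RSEM-EVAL rewards an assembly for explaining reads, so abundant transcripts carry much of the score, and the winner need not reconstruct rare transcripts or isoforms best. For this filter, that weighting is useful. Snail reads in a tank will tend to come from abundant transcripts too, and recovering the most conserved animal genes suggests that Trinity has not won by sacrificing breadth. Transcripts lost below the 200-base cutoff should account for few reads, and the held-out libraries will measure the shortfall.

Trinity can produce redundant isoforms and chimeric joins, which would distort a gene count. Once we reduce the contigs to distinct 31-base words, though, duplicates collapse. A false join adds at most 30 spurious words and leaves those on either side valid. There are about 4.6 billion billion possible words, so even with a hundred million in our list and 70 per read, a random read would match only a few times in a billion, counting both strands.

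Real algal sequence is not random, of course. Feed carried into the assembly, conserved ribosomal stretches or simple repeats could all make an algal read look like snail. Fasting and rinsing reduce the carryover, and the pure algal libraries test all three routes directly, since any shared words that matter will show up as flagged reads there.

In the other direction, marine snails are often highly polymorphic, so true snail reads might escape exact matching. One substitution destroys at most 31 of the 70 words in a 100-base read, leaving at least 39. At one percent divergence, about 73 percent of words remain intact, and at two percent about 53 percent do. Most reads from assembled transcripts should thus keep many matches, which the positive controls will also check.

Yes, we can take Trinity forward and build the filter as planned. Its likely assembly errors have little effect on a word list, and we can be quite confident that the existing controls cover the failures that would matter.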